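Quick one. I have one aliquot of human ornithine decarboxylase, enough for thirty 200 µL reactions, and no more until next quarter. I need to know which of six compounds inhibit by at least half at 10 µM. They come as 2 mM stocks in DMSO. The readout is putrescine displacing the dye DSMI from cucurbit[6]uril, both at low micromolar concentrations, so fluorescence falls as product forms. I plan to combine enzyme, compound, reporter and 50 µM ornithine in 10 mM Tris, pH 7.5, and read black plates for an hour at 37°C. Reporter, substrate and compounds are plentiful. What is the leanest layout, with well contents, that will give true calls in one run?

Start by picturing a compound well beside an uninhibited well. What if both were dim before the enzyme did anything? Each would contain 0.5% DMSO, around 70 mM, beside only micromolar dye. A very poor guest could win the cavity at that excess, leaving putrescine little to displace.

That is a reason for suspicion; the tolerable level is purely empirical. This pair tends to lose most of its fluorescence at 0.5% and needs roughly 0.005%, as you can see by titrating solvent into enzyme-free reporter. Separating reaction from detection achieves that. Small reactions concentrate your enzyme to help offset the dilution, and extra ornithine helps too, though it can understate competitive inhibition.

Set up 21 reactions without reporter, three per compound and three vehicle. Give each one enzyme portion in 50 µL Tris with 10 µM compound or vehicle, 0.5% DMSO and 100 µM ornithine, plus 10 µM pyridoxal phosphate and 1 mM DTT to sustain activity. Dilute timed 2 µL samples into 198 µL reporter over the hour. Product could be hard to detect, so run matching diluted putrescine standards first and raise ornithine if necessary. Call compounds that at least halve the calibrated rate.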